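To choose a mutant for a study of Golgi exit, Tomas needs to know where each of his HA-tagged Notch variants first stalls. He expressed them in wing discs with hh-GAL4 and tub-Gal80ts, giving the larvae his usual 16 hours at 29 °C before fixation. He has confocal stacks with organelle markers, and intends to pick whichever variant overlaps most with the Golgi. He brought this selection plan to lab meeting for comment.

Sixteen hours mixes proteins of many ages, so Golgi overlap alone cannot establish a stall. Tomas can start much earlier. Two hours at 29 °C can already label single, well-separated posterior cells, with Notch still in perinuclear endoplasmic reticulum puncta. He should find these in full-depth, high-magnification stacks and confirm them with Calnexin, adjusting the pulse if necessary. He should then chase siblings at 18 °C for one, two and four hours. His candidate is a variant that reaches the Golgi and stays there after matched wild-type protein has reached the apical membrane.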